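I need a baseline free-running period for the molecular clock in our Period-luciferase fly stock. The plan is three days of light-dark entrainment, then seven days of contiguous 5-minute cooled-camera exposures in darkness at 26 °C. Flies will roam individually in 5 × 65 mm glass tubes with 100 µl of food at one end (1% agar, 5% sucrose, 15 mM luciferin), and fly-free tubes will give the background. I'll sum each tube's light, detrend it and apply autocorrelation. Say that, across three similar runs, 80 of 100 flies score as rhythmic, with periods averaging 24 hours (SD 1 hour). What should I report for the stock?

Luciferase emits light by oxidising luciferin, and its activity turns over quickly enough in flies to follow the daily cycle of period expression. The substrate comes from the food and spreads through the body, so brightness depends on both the amount of enzyme and the luciferin supply.

Could flies wandering away from the food produce a rhythm in supply instead? They would have to run short between meals on a regular daily schedule. Here the only food and water lie a few seconds' walk away, flies feed many times a day, and 15 mM is a generous dose that maintains an internal pool between visits. Irregular meals mostly add noise, while gradual signal decline is removed by detrending. Any daily feeding pattern in constant darkness is itself timed by the circadian system, so it might slightly alter the waveform, but it is unlikely to shift the period you measure.

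Report a free-running Period-luciferase period of about 24 hours (SD 1 hour, n = 80 rhythmic flies), with 80 of 100 flies rhythmic across three runs. Treating flies as independent gives a 95% confidence interval for the mean of roughly 23.8 to 24.2 hours, and you should list the three run means alongside it. State that this was measured over seven days in darkness at 26 °C after three days of entrainment, and include the luciferin concentration, detrending method and rhythmicity threshold. That is a sound baseline for the stock.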